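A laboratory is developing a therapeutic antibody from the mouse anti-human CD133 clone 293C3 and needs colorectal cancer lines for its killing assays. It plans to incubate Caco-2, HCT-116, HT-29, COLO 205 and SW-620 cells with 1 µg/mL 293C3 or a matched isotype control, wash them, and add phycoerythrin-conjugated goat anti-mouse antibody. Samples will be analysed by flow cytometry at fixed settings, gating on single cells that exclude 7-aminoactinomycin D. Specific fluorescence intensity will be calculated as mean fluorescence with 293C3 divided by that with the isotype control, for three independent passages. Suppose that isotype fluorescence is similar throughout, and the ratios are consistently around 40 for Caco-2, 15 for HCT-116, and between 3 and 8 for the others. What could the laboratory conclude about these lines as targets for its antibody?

I picture one of these cells being detached, washed and left waiting in antibody. Protease could clip its CD133, and a warm wait could let it internalise bound antibody before the secondary arrives. To create this ranking, however, those losses would have to differ severalfold between lines and recur over three passages. With gentle detachment and ordinary cold staining, that seems unlikely. Cells whose membranes fail along the way are gated out, and similar isotype signals mean the denominator is not creating the differences.

I also wonder whether the cell folds or glycosylates CD133 in a way that hides the epitope, so that another clone would rank the lines differently. That could matter for a claim about total CD133 protein. But the therapeutic is being made from 293C3 itself, so protein that this clone cannot see is not a target for it. The stain measures the relevant property.

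The laboratory can conclude that all five lines display accessible 293C3 epitope, with Caco-2 high, HCT-116 intermediate, and HT-29, COLO 205 and SW-620 lower but positive. Caco-2 is the natural lead target, and the others provide a useful graded panel, though none is a negative control. Killing need not be proportional to these ratios, since it also depends on each line's susceptibility to effector cells.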